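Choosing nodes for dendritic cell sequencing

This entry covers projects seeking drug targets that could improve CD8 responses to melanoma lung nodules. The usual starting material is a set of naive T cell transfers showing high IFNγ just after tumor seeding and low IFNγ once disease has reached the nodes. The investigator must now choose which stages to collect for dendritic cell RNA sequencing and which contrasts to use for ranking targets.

Small, established nodules can activate CD8 cells in tumor-free nodes without producing many effectors. Strong day 1 priming probably reflects injection debris, so sequencing only the extremes could make a fading injection response look like suppression by metastasis.

1. Collect unchallenged, day 1, established preinvasion and invaded groups. The preinvasion group matters most, because it separates tumor establishment from nodal spread.
2. Include a stable, noninvasive line to test whether growth is necessary.
3. Verify node status at transfer and harvest by tumor-transcript qPCR, calibrated with unchallenged and spiked nodes, because invasion can begin between those days.
4. In companion mice, measure CD69 after 24 hours, and division and peptide-restimulated IFNγ after five days. Reports conflict across models, so confirm recognition without function before paying for libraries.
5. If it is confirmed, prioritize features shared by all poorly priming tumor groups, using day 1 only as a positive control. Changes confined to invaded nodes cannot explain an earlier defect.
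6. Test candidates functionally, since insufficient dendritic cell activation and tumor-derived suppression both remain possible.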